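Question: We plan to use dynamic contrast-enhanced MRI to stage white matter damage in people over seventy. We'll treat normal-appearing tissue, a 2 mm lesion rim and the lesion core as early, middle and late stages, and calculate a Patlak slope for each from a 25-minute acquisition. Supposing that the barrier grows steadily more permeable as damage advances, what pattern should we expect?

Best answer: Along your sequence, the amount of exchanging surface may change as well as its condition. Total transfer depends on both, and two changing influences can reinforce each other or cancel.

The Patlak slope approximates permeability times vessel surface per volume of tissue. With constant surface, you'd get the staircase you imagine. With enough vessel loss in the core, you'd get a plateau or a peak at the rim, and might wrongly conclude that the barrier recovers late in disease. I can't tell you which you'll see. Groups differ on whether rim slopes lie above or below normal tissue, and likewise on plasma volume in rims and cores.

So check each direction in your own participants. Save the intercept, plasma volume (vp), from every region-averaged curve, and report it for all three stages. Model the slopes twice, allowing for repeated measures, once by region alone and once with vp added. Publish both sets of contrasts and their confidence intervals.

If slope and vp climb together, the steps may shrink on adjustment. Even a flat adjusted profile would leave your hypothesis open, because a core with fewer, wider vessels carries more plasma for each unit of wall. To stage by permeability itself, divide the slope by a separate surface estimate.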